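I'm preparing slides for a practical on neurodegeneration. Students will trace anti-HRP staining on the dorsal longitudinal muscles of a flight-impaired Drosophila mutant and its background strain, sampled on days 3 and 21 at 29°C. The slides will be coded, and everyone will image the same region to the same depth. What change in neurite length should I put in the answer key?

Student bias is a natural concern, but coded slides take care of it.

The difficulty is that the exercise measures whether something is there in order to teach whether it is sound. Presence is the easier test to pass. Human zinc-finger protein preparations often show the correct band on a blot and still yield no DNA-binding motif, for reasons nobody knows. Here the nerve's outline is the reassuring band, and your class could decide that a deteriorating junction is healthy.

Expect longer or unchanged neurites. That comes from experience with such mutants and couldn't be deduced from the analogy. The direction also varies with background and type of perturbation, so pilot your stocks before writing the key.

The more dependable result is a fall in the fraction of boutons retaining Synapsin and dPak. Add both primary antibodies for 48 hours at 4°C. Have students mark boutons using only HRP, score each marker against a threshold set on young controls, and compare the decline between strains.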